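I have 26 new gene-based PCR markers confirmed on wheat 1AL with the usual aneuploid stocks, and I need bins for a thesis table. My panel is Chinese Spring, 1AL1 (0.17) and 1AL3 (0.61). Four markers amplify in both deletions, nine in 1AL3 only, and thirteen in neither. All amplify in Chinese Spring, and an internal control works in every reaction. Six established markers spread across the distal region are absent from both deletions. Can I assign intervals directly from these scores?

Yes, you can. A band misleads when a deletion line still carries sequence from the segment it supposedly lost, since PCR detects that sequence anywhere in the genome. On this arm the concern is 1AL6, which retains some distal markers despite a nominal breakpoint of 0.56. The sign of trouble is a marker that is missing from a longer arm but present in a line with a shorter one.

Your panel consists of 1AL1 and 1AL3, the appropriate lines for this job, and their losses are nested. Everything absent from 1AL3 is also absent from 1AL1, including your six distal controls. The ordinary scoring rule applies.

Place the four markers that amplify in both lines between the centromere and 0.17. Place the nine that amplify only in 1AL3 at 0.17–0.61, and the thirteen missing from both at 0.61–1.00. State in the legend that the boundaries are cytological fraction lengths and that markers are unordered within each bin. If you have linkage positions, expect them to agree broadly. You need no further lines to complete the table.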